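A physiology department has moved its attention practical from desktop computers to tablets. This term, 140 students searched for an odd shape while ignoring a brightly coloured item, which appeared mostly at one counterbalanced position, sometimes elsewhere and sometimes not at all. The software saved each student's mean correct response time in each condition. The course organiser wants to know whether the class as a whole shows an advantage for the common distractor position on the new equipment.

Subtract each student's frequent-position mean from their rare-position mean, and test the average difference against zero. The justification follows from how the differences arise.

Write one student's difference as d = μ + u + e. Here μ is the population advantage, u is that student's true departure from it, and e is trial noise. Both u and e have expectation zero.

Part of u reflects how strongly distractors capture that student. Correlating d with another ability relies on u, so it would require adjusting for capture and checking whether reliability rests on a few extreme people.

The organiser, however, is asking about μ. Averaging across n independent students gives an estimate with expectation μ and variance [Var(u) + Var(e)]/n. The sample variance of the differences, s², already estimates the bracketed sum, so its components need not be separated.

Hence t = mean(d)/(s/√140), with 139 degrees of freedom, and the 95% interval is mean(d) ± 1.98 × s/√140. The usual paired test answers the question.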